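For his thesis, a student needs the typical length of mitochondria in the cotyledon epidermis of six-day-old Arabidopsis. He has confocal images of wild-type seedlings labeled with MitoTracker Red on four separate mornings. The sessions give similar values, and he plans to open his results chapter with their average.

**Does the agreement establish native length?**

No. MitoTracker Red can make mitochondria appear larger and more elongated than genetically encoded markers do, and all four sessions would share that error.

**What should he measure instead?**

He should image unstained seedlings stably expressing a mitochondrial fluorescent protein, then average their median lengths. Evidence on the error's size is limited, so staining some siblings would let him check it.

**Are dye images still useful?**

Yes. They locate mitochondria and can reveal strong changes between identically stained groups, although effect sizes need reporter confirmation.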